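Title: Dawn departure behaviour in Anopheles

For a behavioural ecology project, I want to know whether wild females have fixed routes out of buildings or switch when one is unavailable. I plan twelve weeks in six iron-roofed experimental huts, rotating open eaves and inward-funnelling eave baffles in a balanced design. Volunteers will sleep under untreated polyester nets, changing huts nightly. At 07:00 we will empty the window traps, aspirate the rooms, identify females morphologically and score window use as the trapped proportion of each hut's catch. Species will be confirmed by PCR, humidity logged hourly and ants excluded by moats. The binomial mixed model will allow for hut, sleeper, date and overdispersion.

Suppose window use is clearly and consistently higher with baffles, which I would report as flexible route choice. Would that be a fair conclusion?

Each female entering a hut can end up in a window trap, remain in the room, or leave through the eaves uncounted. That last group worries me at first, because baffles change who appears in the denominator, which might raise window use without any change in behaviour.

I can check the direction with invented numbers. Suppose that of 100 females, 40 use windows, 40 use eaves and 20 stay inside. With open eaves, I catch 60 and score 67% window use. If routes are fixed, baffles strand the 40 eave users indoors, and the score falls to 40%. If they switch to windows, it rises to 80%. That looks reassuring, but what have I assumed? I gave both huts the same 100 females, as though baffles acted only on departure. It feels safe because the funnels are designed to let mosquitoes in, and rotation balances huts and sleepers. Yet these wild females must enter through the very opening being altered, and any effect on entry travels with the treatment. An even reduction would leave the share alone, but anything that cuts room catches proportionally more than trap catches raises it.

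Whether baffles do that is beyond deduction. It has been found experimentally that the share can climb about 20 points with a flat or lower trap catch, because fewer females are found in the room. Restricted entry may be responsible, but the evidence is limited and mixed, so it needs checking in these huts.

I would not conclude flexible route choice from the proportion. I would first compare absolute trap, room and total counts per hut-night, allowing for hut, sleeper and date, and claim support for switching only if trap catches rise while totals hold or grow.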